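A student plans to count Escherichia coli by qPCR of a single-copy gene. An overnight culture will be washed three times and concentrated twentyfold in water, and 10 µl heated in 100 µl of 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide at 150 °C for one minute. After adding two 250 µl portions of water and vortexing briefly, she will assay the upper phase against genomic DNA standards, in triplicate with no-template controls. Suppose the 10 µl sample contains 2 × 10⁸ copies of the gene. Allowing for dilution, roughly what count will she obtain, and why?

This ionic liquid is a hydrophobic, essentially non-volatile salt. At 150 °C it rapidly disrupts the envelope of a Gram-negative bacterium such as E. coli, releasing the DNA. One minute of heating may denature and nick that DNA, but leaves short qPCR targets largely intact. When water is added, the denser ionic liquid settles beneath it.

Since only the upper phase is assayed, the count would be low if much DNA stayed below. However, DNA is a strongly hydrated polyanion. Moving it into the ionic liquid would require stripping away water and pairing its phosphates with cations, or exchanging it for the very hydrophobic anion, and both are unfavourable here. The fivefold excess of water favours recovery further, so any loss to the lower phase should be minor. The small amount of salt that dissolves in the water is diluted again in the reaction.

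The 2 × 10⁸ copies therefore end up in about 500 µl, giving roughly 4 × 10⁵ copies per microlitre, which is comfortably measurable against genomic standards. A 5 µl aliquot, for example, would contain about 2 × 10⁶ copies and be multiplied by 100.

She should obtain roughly 2 × 10⁸ copies for the original 10 µl, or 2 × 10¹⁰ per millilitre of concentrate, within ordinary extraction and qPCR error, because the cells lyse efficiently and their DNA passes into the water.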